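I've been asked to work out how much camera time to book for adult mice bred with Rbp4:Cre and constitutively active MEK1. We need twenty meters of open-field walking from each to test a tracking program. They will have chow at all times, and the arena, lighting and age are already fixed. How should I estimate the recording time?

A single driver defines these mutants, and drivers can alter tissues beyond their advertised target, which then gets the blame. This "layer V" line also recombines in liver. With active MEK1 the liver enlarges, so reduced walking might be systemic. Mild rationing can even kill, which is why reaching studies should use only a 2-4 hour fast before a 5-minute session.

But misleading me would require a question about why they walk less, and mine is only how long they take. Twenty meters needs the same booking whether liver or cortex sets the pace, and nobody goes hungry. I'll time a few mutants in the ordinary open field and book from those times.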